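A bright spot appears at the tip of a cilium when an overproduced mutant kinase is fused to green fluorescent protein. It looks like faulty transport, but vanishes with a red tag. The green protein possibly clings to itself where crowded.

Likewise, two dye-labelled peptides can seem to mix differently within fibres when their dyes are exchanged, probably because each dye disturbs each peptide differently. In both cases, something added for observation helps to decide the result.

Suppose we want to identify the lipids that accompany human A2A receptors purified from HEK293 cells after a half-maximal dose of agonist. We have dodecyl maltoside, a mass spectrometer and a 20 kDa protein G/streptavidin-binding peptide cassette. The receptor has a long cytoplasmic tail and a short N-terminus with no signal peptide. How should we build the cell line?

Start by matching the parts.

| Role | Cilia | Fibres | Receptor |
|---|---|---|---|
| Carrier | Kinase | Peptide | A2A |
| Addition | Green protein | Dye | Cassette |
| Behaviour at risk | Location | Mixing | Signalling |
| Revealing change | Replace tag | Exchange dyes | Move cassette |

The tail looks roomy, but it shares the inner face of the membrane with G proteins. Bulk there could weaken signalling, so lipids attributed to a half-maximal response might come from barely responding cells.

The analogies cannot tell you which end is safe. For A2A, it is known that the C-terminal cassette raises the agonist EC50 about 20-fold, probably by impairing Gs coupling, without changing antagonist affinity. The N-terminal version behaves like wild type, although that end is short and has no signal peptide.

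Build the fusion in this order: two protein G domains, TEV cleavage site, streptavidin-binding peptide, and full-length receptor with its native stop codon. Match about three clones to untagged controls by antagonist binding, then choose one whose full cAMP curve agrees in EC50 and maximum.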